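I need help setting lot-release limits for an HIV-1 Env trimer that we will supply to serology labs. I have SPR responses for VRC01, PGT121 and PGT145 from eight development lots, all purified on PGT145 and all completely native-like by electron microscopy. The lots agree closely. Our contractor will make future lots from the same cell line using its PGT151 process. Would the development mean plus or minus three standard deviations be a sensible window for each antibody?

Hold off on those windows, because your lots describe only the trimers that PGT145 retains. PGT151 may recover an equally well-folded population with different glycans, including at sites neither antibody touches. You could end up rejecting good lots.

First, have one harvest divided between the two processes, with a third portion on 2G12 as a less selective benchmark. Keep the size exclusion the same. Assay every major epitope class with equal trimer on the chip, and avoid expressing results as ratios to a supposedly invariant antibody.

Record dissociation and binding capacity separately. Fab titrations give capacity as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Site-resolved glycan analysis can help interpret any gaps.

Be prepared for VRC01 and PGT121 responses to rise and apex binding to fall with the contractor's process. That forecast has not been established across genotypes, so do not use it to adjust your numbers.

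Then settle on the column that preserves what the serology labs need, and calculate limits from independent lots made that way. Name the column in the specification.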